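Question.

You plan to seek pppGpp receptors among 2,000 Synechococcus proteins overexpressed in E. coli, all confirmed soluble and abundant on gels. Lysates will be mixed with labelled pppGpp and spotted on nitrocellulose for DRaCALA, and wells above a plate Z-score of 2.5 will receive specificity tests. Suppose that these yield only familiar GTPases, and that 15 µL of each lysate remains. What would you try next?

Model answer. Poor expression is the obvious suspect, but the gels rule it out. More telling is that each candidate must stand out among its neighbours before anyone studies it. A fixed bar of that sort favours the conspicuous class and drops real members of quieter ones. The pocket-finding program FTMap, for example, rejects genuine regulatory sites in membrane receptors under a cutoff borrowed from soluble proteins, probably in part because other sites draw away its simulated probes.

Here the quiet class is proteins selective for pppGpp. Host GTP-binding proteins probably raise the background, while overexpressed ones widen the spread and depress other wells' scores. Concluding that this organism has only GTPase targets would be premature.

I would spend 10 µL of every remaining lysate on a complete pass with 100 µM unlabelled GTP, ahead of any repeats. Used across the library, the competitor can uncover selective binders that testing hits alone would never reach. A pilot should first show GTP lowering empty-vector and GTPase signals while a known selective binder stays distinct. I would then calculate fresh Z-scores for each plate and advance wells above 2.5 in either pass. Newcomers need their raw fractions inspected and binding confirmed with purified protein, since a narrower spread alone can lift a score.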